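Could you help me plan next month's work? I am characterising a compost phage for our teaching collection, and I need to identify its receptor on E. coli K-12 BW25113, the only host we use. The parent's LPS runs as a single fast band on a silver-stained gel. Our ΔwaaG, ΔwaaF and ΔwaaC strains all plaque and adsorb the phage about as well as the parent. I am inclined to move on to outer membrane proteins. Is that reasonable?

Yes, go ahead. Core truncations can mislead when the parent carries O-antigen, because losing that layer may expose a protein and give the mutants a new infection route. Your parent has no ladder, as expected for K-12, so there was no such layer to lose. Normal plaquing and adsorption indicate that the deleted sugars are dispensable on this host.

Screen knockouts of ompC, ompF, ompA, lamB, fhuA, btuB and tsx against the parent. For any resistant strain, confirm that adsorption falls and that restoring the gene restores infection.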